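A cell type that looks normal in a gene-trap mutant can still need the gene, even when the trap causes strong defects elsewhere. In developing mouse retina, both ON and OFF starburst cells express Sema6A and need it to grow full-sized dendritic arbors. Germline deletion nearly halves OFF arbor area. Yet practical experience is that OFF cells look normal with the Sema6a LacZ trap, and that antibody staining can miss their protein. Together, these negatives make a shared requirement look selective.

The trap likely retains some function, although differences in genetic background, age or sampling could also explain the discrepancy. Splicing around the inserted cassette is an untested explanation.

Before calling a requirement selective:

1. Image the dendrite side of the cell body as well as its middle. Even with tagged protein, the same cell can look negative centrally and positive nearer its dendrites.
2. Recheck negative staining across development with a tagged allele or single-cell RNA sequencing. Both detect OFF-cell expression, though this recommendation does not rest on a direct comparison with the antibody in those cells.
3. Test necessity with a verified germline deletion. For example, cross a floxed male to a Sox2-Cre female, backcross to C57BL/6 for five generations, and intercross. Confirm protein loss in homozygotes by western blot, using a validated antibody or tag and a positive control. Deletion is slow but recommended because it reveals the OFF-cell defect, though without a matched comparison against the trap.

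If you plan to rely on a trap's negative results, compare trap homozygotes, deletion homozygotes and wild types with matched background, age and labeling. If the deletion causes stronger defects, switch to it. If both mutants are equally defective, either allele serves. If both look normal, report no defect under those conditions. RT-qPCR can reveal leftover normal transcript, but finding none does not clear the trap, since a fusion protein could still be active.

This discrepancy is known for Sema6a in mouse retina, with the OFF-cell defect established at two weeks of age. Both alleles reveal ON-cell defects. Other traps need their own validation.

Keep a trap that matches a verified deletion for your cells, readout, age and background, or whose rescuable defect already answers your question. Trust negative staining that covers whole cells at the relevant ages, uses a knockout-validated antibody and agrees with RNA data. Otherwise, recheck expression and test a deletion before concluding that spared cells do not need the gene.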